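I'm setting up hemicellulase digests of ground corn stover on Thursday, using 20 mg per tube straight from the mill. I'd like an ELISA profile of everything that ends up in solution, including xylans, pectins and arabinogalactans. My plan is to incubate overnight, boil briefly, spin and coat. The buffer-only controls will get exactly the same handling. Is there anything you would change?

I would replace the boil. With unprocessed stover, even five minutes near boiling can cost you much of the dissolved arabinogalactan and rhamnogalacturonan-I signal, likely because proteins carrying them precipitate. Identically boiled controls lose it too, so nothing looks wrong.

Give the tubes five minutes on ice, spin at 4,000 × g for 15 minutes at 4 °C, filter cold, and snap-freeze for −80 °C storage. The size of the loss in your buffer is uncertain, so boil one spare control set. Adopt boiling only for antibodies that read the same either way.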